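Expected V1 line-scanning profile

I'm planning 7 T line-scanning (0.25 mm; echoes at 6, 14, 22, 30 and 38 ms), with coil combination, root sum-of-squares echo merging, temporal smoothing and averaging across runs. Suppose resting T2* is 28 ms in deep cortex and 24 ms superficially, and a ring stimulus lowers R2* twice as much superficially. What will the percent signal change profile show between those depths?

I'll trace the signal from the tissue onward. Each echo starts with a local amplitude and decays with T2*, and a small fall in R2* raises it fractionally by the echo time multiplied by that fall. Coil sensitivity and proton density scale baseline and response alike, so they cancel when I divide by each depth's own baseline.

Echo merging is where I could lose some of the contrast, because faster superficial decay favours early, less sensitive echoes. Root sum-of-squares gives an effective echo time equal to the average of the echo times weighted by squared signal. At 28 ms, the weights are about 0.65, 0.37, 0.21, 0.12 and 0.07, giving 13.9 ms. At 24 ms, they are about 0.61, 0.31, 0.16, 0.08 and 0.04, giving 13.0 ms. Superficial sensitivity is thus only 7% lower, whereas it would have to halve to erase the difference.

Could the noise floor swallow the late echoes? Even superficially, the last retains about a quarter of the first echo's amplitude and carries little weight, so this is minor at ordinary signal levels. Smoothing and run averaging then scale both depths alike, provided their time courses are similar and the runs are aligned.

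I expect a positive response that grows towards the surface, with the superficial change about 1.86 times the deep one. For illustration, R2* decreases of 1 and 2 per second would give roughly 1.4% and 2.6%. The merging slightly compresses the twofold gradient while preserving its direction.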